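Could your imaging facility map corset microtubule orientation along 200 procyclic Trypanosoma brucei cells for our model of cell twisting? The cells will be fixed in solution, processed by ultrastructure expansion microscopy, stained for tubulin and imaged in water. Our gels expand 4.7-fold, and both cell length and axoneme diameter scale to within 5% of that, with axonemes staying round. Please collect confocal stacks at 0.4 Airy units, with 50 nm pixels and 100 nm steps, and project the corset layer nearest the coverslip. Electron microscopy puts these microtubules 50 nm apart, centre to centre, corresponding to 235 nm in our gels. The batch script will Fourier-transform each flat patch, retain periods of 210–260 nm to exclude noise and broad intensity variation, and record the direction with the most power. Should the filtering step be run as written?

A 235 nm period is demanding for a confocal microscope, but a high-aperture water objective with your small pinhole can transmit it, albeit at low contrast. Your pixels sample each period nearly five times, which is enough. Using flat patches from the nearest layer limits both foreshortening and overlap with the far side of the cell. The length measurements and round axonemes also argue against gross distortion or flattening of the gel.

The window is less well supported. Periods of 210 to 260 nm correspond to about 45 to 55 nm before expansion, so you are allowing only about 10% either way. Does the corset stay within that everywhere? The electron microscopy figure is a typical value, and it may include shrinkage if the specimens were dehydrated and embedded. Spacing can also vary where the body tapers and microtubules end or are inserted. Your expansion checks cannot settle this, because neither cell length nor axoneme diameter measures the gaps between corset microtubules. A true spacing of 58 nm would appear at about 273 nm, outside your filter, even with perfect expansion.

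In such a patch the script would discard the real peak and still report an angle, because some direction always has the most power. That angle might come from leakage of the true signal, but it could equally come from noise or the patch edges. Inspecting the filtered image would offer false comfort, since narrowly filtered noise itself looks like stripes. If spacing changes along the body, these failures would cluster in particular regions, and your model could interpret them as changes in twist. Measuring 200 cells would not average that away.

I cannot tell how many patches would be affected, but I would not run the filter as written. Collect the stacks as planned, then use unfiltered spectra from about ten cells, sampled end to end, to set a window covering the spacings actually present. Have the script record an orientation only where a distinct peak rises above the background.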